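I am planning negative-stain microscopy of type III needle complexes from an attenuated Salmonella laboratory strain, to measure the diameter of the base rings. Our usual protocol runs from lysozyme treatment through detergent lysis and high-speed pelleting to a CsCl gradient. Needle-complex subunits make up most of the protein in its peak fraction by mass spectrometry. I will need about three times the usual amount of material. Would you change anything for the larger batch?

I would change only the volumes. There is reason to reconsider this protocol when OmpA-like proteins overwhelm the target. That happens when it is borrowed for PorK/N rings from a particular Porphyromonas gingivalis mutant, where a procedure that digests and washes the pellet after lysis gives a far cleaner fraction. Your own subunits already dominate by mass spectrometry, so you have no such contamination to remove. Extra incubation and pelleting would take time and could lose particles.

1. Grow three times the culture volume under the same conditions, and harvest at your usual density.
2. Scale the buffer, lysozyme and detergent with the cell mass, so that their concentrations stay the same.
3. Digest, lyse, clarify and pellet in your normal order.
4. Divide the material among extra gradient tubes to avoid overloading them.
5. Remove the CsCl from the peak fractions and compare them with a routine preparation on a gel.
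6. Stain the particles and measure intact bases at a calibrated magnification.

Make the larger batch with your existing protocol, keeping lysozyme ahead of lysis.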